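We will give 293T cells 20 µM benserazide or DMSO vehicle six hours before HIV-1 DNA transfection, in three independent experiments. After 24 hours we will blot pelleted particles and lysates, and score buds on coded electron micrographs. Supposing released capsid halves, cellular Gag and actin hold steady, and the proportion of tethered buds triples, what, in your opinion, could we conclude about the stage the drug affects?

Because the drug is added before the DNA, it could in principle lower particle yield by reducing transfection or harming the cells. Either explanation predicts less Gag in the lysates, however, and Gag and actin both hold steady. Making less virus would also not explain a tripling in the proportion of buds that are tethered, and coding the micrographs protects that count from observer bias.

The two readouts therefore fit together. Half as much capsid is released from the same amount of cellular Gag, so release efficiency has roughly halved. A defect in membrane targeting or early assembly would give fewer buds or shallow ones, whereas here particles form and accumulate while still attached. This resembles the phenotype of impaired ESCRT-mediated scission, although these experiments do not identify the drug's molecular target.

Provided the pattern holds across the three experiments, we could conclude that benserazide partially inhibits a late stage of HIV-1 production, the completion of budding and release of particles from the cell surface.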